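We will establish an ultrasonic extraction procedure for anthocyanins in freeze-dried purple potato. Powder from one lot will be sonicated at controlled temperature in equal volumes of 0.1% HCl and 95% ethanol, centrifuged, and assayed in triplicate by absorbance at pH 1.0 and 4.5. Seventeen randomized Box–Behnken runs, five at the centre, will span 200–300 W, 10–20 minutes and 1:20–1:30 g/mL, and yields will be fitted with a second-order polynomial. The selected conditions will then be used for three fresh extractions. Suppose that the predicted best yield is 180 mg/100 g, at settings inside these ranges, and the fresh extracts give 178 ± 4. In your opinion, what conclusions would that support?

The part of your procedure that depends most on the material is the pH differential assay. It was established largely for fruit juices and similar products, and assumes that anthocyanins are strongly coloured at pH 1.0 and almost colourless at pH 4.5. Purple potato pigments are mostly acylated, so they can retain more colour at pH 4.5, and their absorptivity differs from that of the usual cyanidin-3-glucoside standard. This could bias the absolute content appreciably. To move the optimum, however, the bias would have to vary between runs. With one powder lot, one solvent, controlled temperature and narrow ranges, the pigment mixture should be similar throughout, so the bias should be a nearly constant factor.

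The assay also assumes a clear solution with stable pigment, whereas potato brings starch and polyphenol oxidase that can survive freeze-drying. Your acidified solvent, at nearly 50% ethanol, dissolves little ungelatinised starch and should strongly suppress the enzyme during such short extractions. Centrifugation and the usual 700 nm correction should deal with the remaining haze, so I would not expect either to change the result.

The fresh extracts are about 1% below the prediction, well within their scatter. Assuming that the fit and residuals are satisfactory, this supports the conclusion that the model predicts yield well at the selected settings and that the procedure repeatably gives about 178 mg/100 g from this lot. You can reasonably adopt those settings as the estimated optimum within the tested ranges, although nearby settings may perform just as well. Report the yield as monomeric anthocyanin equivalents per dry weight, stating the standard used. Claims of complete recovery, superiority to extraction without ultrasound, or equal yields from other lots would need their own comparisons.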